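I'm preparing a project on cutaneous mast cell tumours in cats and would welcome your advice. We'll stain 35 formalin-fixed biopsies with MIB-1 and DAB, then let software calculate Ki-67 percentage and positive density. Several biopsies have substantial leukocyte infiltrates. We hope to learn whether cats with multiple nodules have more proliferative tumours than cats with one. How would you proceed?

In dogs' mast cell tumours, reactive stroma labels and granulocytes can stain weakly, which can inflate both your measures. Your cats may be similar, so establish what the software counts.

Classify around 100 positives from inflamed biopsies by cell type and darkness. If virtually all are mast cells, use your planned scores. If bystanders are numerous but seldom dark, try supplementing those scores with strongly stained nuclei per mm². If they are often dark or unrecognisable, try pairing Ki-67 with KIT. Until counts are mast-cell-specific, flag biopsies with marked inflammation or plentiful reactive stroma as unreliable.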